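A food scientist would naturally assume that a softer gel has a weaker protein network. But calcium-thickened legume suspensions trap air, which heating expands, and the resulting gels probably crush easily because of the holes. What I take from this is that a measurement can reflect incidental contents as well as underlying structure.

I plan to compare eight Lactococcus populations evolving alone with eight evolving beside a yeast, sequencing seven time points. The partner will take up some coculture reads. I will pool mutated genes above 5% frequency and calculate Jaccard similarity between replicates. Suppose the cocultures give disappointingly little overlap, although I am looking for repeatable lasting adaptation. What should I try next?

My treatments may carry unequal amounts of incidental material, and the more burdened one would test worse even with equally sound foundations. My bubbles would be one-off calls. Thinner coverage could let more errors through in coculture, padding the union of genes, and I would wrongly decide that a partner makes evolution erratic.

Raising the cutoff would miss brief spikes, and chance overlap is too tiny for subtracting it to help. Mutations seen at just one time point can produce the entire gap, so I will count detections per mutation in each population, build gene sets from those seen twice or more, and repeat the comparison. I will report both versions, checking whether cocultures have more one-off genes and whether the gap shrinks.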